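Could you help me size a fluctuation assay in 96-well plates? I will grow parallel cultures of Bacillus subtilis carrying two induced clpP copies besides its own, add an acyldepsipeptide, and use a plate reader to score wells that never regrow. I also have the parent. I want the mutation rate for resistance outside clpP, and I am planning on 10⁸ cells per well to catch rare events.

Attributing regrowth to other genes assumes that three copies exclude clpP mutants. On agar, an engineered B. subtilis strain of this kind still yields about one resistant colony per million cells, each with only one copy mutated. At that frequency, essentially all your wells would regrow.

Size the cultures as for a single-copy strain, and run the parent alongside at the same multiple of each strain's minimal inhibitory concentration. Similar rates mean the extra copies aren't masking mutations. Count positive wells, including weakly resistant ones, as clpP mutants until you have sequenced every copy and promoter.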